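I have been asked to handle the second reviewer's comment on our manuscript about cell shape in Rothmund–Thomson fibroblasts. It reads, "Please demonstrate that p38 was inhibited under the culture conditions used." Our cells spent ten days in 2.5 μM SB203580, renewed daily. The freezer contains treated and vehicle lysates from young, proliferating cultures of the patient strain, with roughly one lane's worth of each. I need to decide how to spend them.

Choosing the target matters most, and with only one attempt I will probe total MK2. It is p38's own substrate, and it migrates more slowly once activated. What will satisfy the reviewer is a vehicle doublet whose top band disappears with treatment while the bottom band stays.

The reviewer probably expects phospho-HSP27 (Ser82). However, that band can remain just as dark in Rothmund–Thomson fibroblasts after p38 is blocked, although it fades in normal ones. The evidence is limited and the cause unknown, but I could use up these samples on a blot that wrongly suggests failure.

I will first practice separating the 45–50 kDa region with expendable cells, treating some with 30 μM anisomycin for 45 minutes to locate the shifted band. Phosphatase treatment of that lysate will tell me whether I am mistaking an isoform for it. Then I will load the real pair, using a loading control of a very different size. If the vehicle sample shows no doublet, I can claim nothing and must grow more cells.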